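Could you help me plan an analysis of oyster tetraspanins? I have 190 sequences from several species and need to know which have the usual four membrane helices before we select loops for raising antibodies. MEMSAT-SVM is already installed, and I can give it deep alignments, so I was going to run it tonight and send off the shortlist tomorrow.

Test it on known tetraspanins first. Deep alignments and good overall accuracy cannot rule out a blind spot repeated throughout one family.

1. Gather well-characterized relatives of each large subfamily.
2. Run them through your pipeline with MEMSAT-SVM and several different algorithms, recording each tool's fraction correct.
3. Shortlist from curated annotations or a consensus that weights tools by that fraction and experimental topology by about 20.
4. Inspect disagreements and counts other than four.

Reports conflict between labs and concern G protein-coupled receptors, so let your own controls decide what holds for oysters.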